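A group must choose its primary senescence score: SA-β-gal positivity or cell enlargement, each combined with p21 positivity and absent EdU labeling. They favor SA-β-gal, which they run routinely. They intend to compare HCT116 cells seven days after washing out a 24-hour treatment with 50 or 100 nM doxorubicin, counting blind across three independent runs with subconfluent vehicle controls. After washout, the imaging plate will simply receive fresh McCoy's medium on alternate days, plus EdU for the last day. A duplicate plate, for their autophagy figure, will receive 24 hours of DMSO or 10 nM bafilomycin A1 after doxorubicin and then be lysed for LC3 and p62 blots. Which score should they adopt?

SA-β-gal staining largely reflects expanded lysosomal content, so it can mislead when something other than senescence changes the lysosomes. Bafilomycin A1 is the obvious candidate here, since it blocks lysosomal acidification and can suppress the signal in cells that remain arrested. But do any scored cells encounter it? It goes only onto the duplicate plate, which is lysed for blots. The imaging plate receives doxorubicin, fresh medium and EdU, so that interference has no route into the counts.

Could the culture conditions produce blue cells by themselves? Crowding and starvation can, and HCT116 cells grow quickly. However, the vehicle controls are subconfluent and the medium is replaced on alternate days. Patches of cells that escape arrest might become dense, particularly at 50 nM, but those still cycling would take up EdU and fail the combined score.

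What about cells that are merely damaged and pausing? Doxorubicin induces p21 in this p53-competent line whether or not arrest will last. Seven days of recovery, followed by no labeling over a window longer than a normal cell cycle, makes a brief pause unlikely. Some cells might resume division later, but enlargement would not exclude that either. Similarly, outgrowth of escapers could dilute the senescent fraction at the lower dose, and it would do so under both scores. Neither issue helps choose between them.

Would size offer some advantage of its own? Enlargement should be conspicuous after this treatment, but it also accompanies polyploidy and failed mitosis, and measuring it requires cell boundaries and a cutoff within a continuous distribution. SA-β-gal involves a judgment about intensity too, yet the group already runs it routinely, and blind counting across three independent runs addresses observer bias and staining variation. Switching would mean establishing a new measurement without removing any identifiable source of error in this comparison.

They should adopt SA-β-gal positivity, combined with p21 positivity and absent EdU labeling, as their primary score and run the experiment as planned.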